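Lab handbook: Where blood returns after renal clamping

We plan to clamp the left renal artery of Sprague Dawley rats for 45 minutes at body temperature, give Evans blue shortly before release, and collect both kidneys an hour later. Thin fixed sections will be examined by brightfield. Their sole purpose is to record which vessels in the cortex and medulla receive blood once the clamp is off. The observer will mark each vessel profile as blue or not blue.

Read the blue as planned. Evans blue misleads when sections like these are used to find leak, because escaped dye goes unseen even in a kidney that is dark blue to the eye. That job calls for albumin immunostaining by default. Here the observer is looking inside vessels, where the color stays prominent.

1. Inject Evans blue intravenously at 50 mg/kg in 1 mL of saline, about five minutes before release. The circulating blood is then labeled while the blood held behind the clamp is not.

2. Include nonischemic kidneys with the same dye exposure. They show how freely supplied vessels look in your preparation.

3. At harvest, bisect and photograph each kidney. Controls should show blue vessels against pale cortex, which confirms that the dye circulated. Do not grade blood entry from the overall darkness of the injured organ, since leaked dye and trapped blood both add color.

4. Fix and section all kidneys alike, and leave the sections unstained. A counterstain such as hematoxylin would add a competing blue.

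5. Examine the vessels zone by zone under constant illumination. Read blue red cells as blood that arrived after the injection. Red cells alone are not enough, because they may have been there since the artery was closed.

6. For each zone, calculate 100 × blue vessel profiles / all vessel profiles examined, and compare it with the same zone in the controls. Vascular anatomy differs between zones, so each needs its own reference.

7. Describe the result as blood entry between injection and harvest. Draw no conclusion about the barrier from colorless tubules nearby, as they may still contain albumin.

The dye answers this question without an antibody step, so go ahead and score the vessels in unstained sections.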